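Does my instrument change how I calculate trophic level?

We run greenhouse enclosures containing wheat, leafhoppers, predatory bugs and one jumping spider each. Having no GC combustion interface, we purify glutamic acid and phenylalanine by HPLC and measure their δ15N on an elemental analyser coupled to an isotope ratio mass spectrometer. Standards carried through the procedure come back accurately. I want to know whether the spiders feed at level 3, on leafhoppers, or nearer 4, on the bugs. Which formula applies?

Best answer: With accurate standards, your instrument needs no special formula, but your animal does. However you measure it, the Glu−Phe offset appears to grow by only about 1.9‰ from prey to spider, compared with about 7.6‰ across ordinary links. The familiar formula consequently loses about 0.75 of a level. A spider truly at 4 would read 3.25, and you would conclude that it mostly ate leafhoppers.

Take out the spider's increment and count that link by itself:

TP = 2 + (δ15N_Glu − δ15N_Phe + 8.4 − 1.89) / 7.64

The 8.4 accounts for wheat being a C3 plant. Your insects still take TP = 1 + (δ15N_Glu − δ15N_Phe + 8.4) / 7.64.

The spider increment is not firmly established, so carry a standard deviation of 1.39‰ on it alongside your other errors. You can check it by rearing some spiders on leafhoppers alone and subtracting the food's offset from theirs. Housing them singly helps, since the formula allows for just one spider link.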